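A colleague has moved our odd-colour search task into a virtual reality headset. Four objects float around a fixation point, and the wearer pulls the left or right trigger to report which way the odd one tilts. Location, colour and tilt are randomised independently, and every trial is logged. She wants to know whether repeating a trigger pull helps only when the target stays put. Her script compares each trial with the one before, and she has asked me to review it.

The script needs to look further back. Priming can seem wholly tied to location one trial back, while older responses help at other locations.

Before dropping any trials, code lags k = 1 to 8. Set R_k to +0.5 for a matching response and −0.5 otherwise, and code colour likewise. Let P_k record whether the current target's location then held a target, a distractor or nothing. Fit one mixed regression of reaction time on R_k, P_k, their interaction and colour at all lags, with effects varying by wearer.

Test the different-location benefit at lag one and over a prespecified older window, then test their difference. Claim strict specificity only if both confidence intervals exclude a meaningful benefit.

Next, replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where d_k is the distance between targets and λ is retention, between zero and one. Fit g = 1, g = exp(−d/σ), and g = 1 only at zero distance, estimating λ and σ per wearer by maximum likelihood. Compare AIC, held-out predictions, and predicted against observed lag profiles.

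Evidence for delayed transfer is thin, so she should estimate its size herself.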